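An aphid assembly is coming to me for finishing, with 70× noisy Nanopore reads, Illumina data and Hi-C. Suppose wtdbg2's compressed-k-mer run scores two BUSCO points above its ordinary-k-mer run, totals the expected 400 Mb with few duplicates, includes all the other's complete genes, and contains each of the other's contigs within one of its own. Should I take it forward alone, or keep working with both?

Rampant haplotig retention is the standard worry, but the expected size and low duplication argue against it.

I would be dropping one method's output in favour of another's, which is costly when they stumble in different places. These seed types can do so, probably by seeing different overlaps, and then a merge may be more complete and contiguous than either.

But that benefit has to come from genes or joins peculiar to the weaker run. The two-point lead wouldn't exclude those. The nested gene lists and contigs do: there's no extra BUSCO gene to donate and no break to bridge. I'll take the compressed run alone through Racon, Pilon, purging and scaffolding.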